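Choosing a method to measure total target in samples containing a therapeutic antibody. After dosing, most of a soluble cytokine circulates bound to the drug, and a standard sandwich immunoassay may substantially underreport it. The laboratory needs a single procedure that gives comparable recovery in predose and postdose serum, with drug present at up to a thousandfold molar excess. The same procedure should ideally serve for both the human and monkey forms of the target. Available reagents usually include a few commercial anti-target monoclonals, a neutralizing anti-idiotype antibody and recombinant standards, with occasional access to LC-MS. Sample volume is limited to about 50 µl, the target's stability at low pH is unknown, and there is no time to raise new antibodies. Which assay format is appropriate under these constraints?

Use a drug-tolerant sandwich immunoassay, adding excess drug to every sample, standard and control. This converts all target to the same bound form, so predose and postdose recovery should match without acid treatment.

Screen the monoclonals against human and monkey target, with and without drug. If two bind independently of the drug and each other, pair them. If only one tolerates drug, capture with it and detect the bound drug using monkey-adsorbed anti-human IgG. That detector gives high background in human serum, so it needs careful testing or replacement with one specific for an engineered drug feature. The neutralizing anti-idiotype cannot see occupied drug arms, making it unreliable for detecting complexes.

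Start with 10 µl of serum diluted tenfold, add drug above the highest expected sample concentration, and incubate for one to two hours. Electrochemiluminescence suits these volumes. In both species, confirm 80 to 120% recovery from zero to thousandfold drug excess, and check parallelism with real postdose samples.

If every monoclonal competes with drug, test target recovery after 5 to 15 minutes at about pH 3. If it survives, acidify samples and neutralize them with excess anti-idiotype present to prevent rebinding. If it does not, try overnight displacement with anti-idiotype at neutral pH. LC-MS of a shared peptide is the last resort, since cytokine concentrations usually require enrichment.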